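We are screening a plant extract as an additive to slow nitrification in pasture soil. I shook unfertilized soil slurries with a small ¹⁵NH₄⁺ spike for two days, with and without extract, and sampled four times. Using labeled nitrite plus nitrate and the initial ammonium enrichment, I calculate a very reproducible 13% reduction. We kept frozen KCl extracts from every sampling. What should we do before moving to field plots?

Start by measuring ammonium's ¹⁵N fraction in those KCl extracts. Mineralization continually supplies unlabeled ammonium, and your additive may increase that supply. The products would then carry less label even if nitrification never slowed, and the error would repeat faithfully in every replicate.

For each slurry, integrate the measured fraction over time and divide by the duration to get its average. Divide the product ¹⁵N accumulation rate by this average, then compare treatments again. Proceed to field plots only if the reduction remains, because unequal dilution could explain all 13%.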